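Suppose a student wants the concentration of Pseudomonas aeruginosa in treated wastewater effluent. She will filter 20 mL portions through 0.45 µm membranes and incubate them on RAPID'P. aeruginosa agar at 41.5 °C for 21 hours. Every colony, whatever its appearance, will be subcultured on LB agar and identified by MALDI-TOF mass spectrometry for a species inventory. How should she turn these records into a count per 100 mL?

A membrane that receives V millilitres grows T colonies of P. aeruginosa among colonies of other species. The concentration sought is 100T/V.

Someone scoring by colour recognises only a fraction s of the true colonies and also accepts F others. Their count is therefore

N = sT + F.

For treated effluent on this agar at 41.5 °C, both terms cause trouble. Accepting only blue or green puts s below a tenth. Including brown raises it to about 0.85, but F is then about a third of N. Such counts call for restreaking on the same agar, where most of the false positives fail to regrow.

The student, however, will identify every colony. None is excluded for its colour, so s = 1, and none is accepted for its colour, so F = 0, to the accuracy of the identification. Hence N = T, and neither a colour rule nor a regrowth screen has anything to correct.

With V = 20, she should proceed as planned and multiply the number identified as P. aeruginosa by five.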